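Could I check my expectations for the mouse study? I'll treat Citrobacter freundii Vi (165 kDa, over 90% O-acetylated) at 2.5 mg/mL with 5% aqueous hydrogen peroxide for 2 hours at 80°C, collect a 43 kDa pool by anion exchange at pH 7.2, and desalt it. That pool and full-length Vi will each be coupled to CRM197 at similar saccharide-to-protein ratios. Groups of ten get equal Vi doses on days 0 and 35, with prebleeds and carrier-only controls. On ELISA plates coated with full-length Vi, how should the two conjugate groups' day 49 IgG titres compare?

The comparison depends first on whether the 43 kDa pool is still the same antigen. O-acetyl groups are central to Vi's dominant epitopes, so if hot peroxide stripped most of them or oxidised many repeats, lower titres could be mistaken for a length effect. However, going from 165 to 43 kDa takes only about three cuts in roughly 600 repeats. Even several damaged residues per cut would leave the great majority intact. Rapid O-deacetylation mainly needs alkali, which neither aqueous peroxide nor your pH 7.2 separation supplies. Damage large enough to change the answer is therefore unlikely, and routine proton NMR would confirm the acetylation.

The other question is whether shortening itself costs immunogenicity. A 43 kDa chain still has roughly 165 repeats, while an antibody site spans only a few, so antibodies raised against it should bind your full-length coating well. Longer Vi cross-links B cell receptors more strongly and retains more T-independent character, which can give a higher early response with little subsequent boost. The shorter conjugate may start lower, but CRM197 supplies T cell help to both, and day 49 falls two weeks into the recall response.

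I would expect broadly comparable anti-Vi IgG titres at day 49, roughly within two- to threefold and probably indistinguishable with ten mice per group. Both should be far above the prebleeds and carrier-only controls. Any length effect is more likely to show before the second dose, so a day 35 bleed would be useful if that interests you.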